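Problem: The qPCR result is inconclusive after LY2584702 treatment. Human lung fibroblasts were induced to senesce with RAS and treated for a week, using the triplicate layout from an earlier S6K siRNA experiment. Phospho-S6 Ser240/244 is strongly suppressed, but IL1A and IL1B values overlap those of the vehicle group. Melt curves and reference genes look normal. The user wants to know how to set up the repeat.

Explanation: Phospho-S6 does not track S6K's control of cytokines in this setting. Silencing S6K1 or S6K2 alone lowers cytokines with the marker almost unchanged, whereas LY2584702 removes the signal and only trims IL1A and IL1B. Your experiment may have worked, with too few replicates for so small an effect. The reason for the weak response is unresolved. The drug spares 4EBP1 phosphorylation and leaves S6K protein present, and some activity toward other substrates may persist.

Remedy: Redesign the repeat around a small change.

1. Replace the expected effect, which matters most. Use LY2584702 data for these transcripts, and leave siRNA and mTOR inhibitor values out of the calculation. If you lack usable numbers, adopt 20% as a working assumption and allow for no detectable change.

2. Express the fractional reduction r in cycles as δ = −log2(1 − r). For 20%, δ is 0.32.

3. Split each independent pilot induction into vehicle and drug halves. Find the standard deviation s of their ΔCt differences.

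4. Prepare about 9.5(s/δ)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. An s of 0.45 requires about 22. Without pairing, use 19(σ/δ)² + 2 per group, where σ is the within-group standard deviation. If this is unaffordable, aim to rule out a large reduction with a confidence interval.

5. Add combined S6K1/2 knockdown and Torin1 as positive controls. Start with 25 nM Torin1 and 2 µM LY2584702, replacing both every two days.

6. Confirm that LY2584702 reduces phospho-S6 while preserving phospho-4EBP1 and growth arrest.

Interpretation: When the positive controls respond, accept a weak drug effect as credible, but do not conclude that S6K is unnecessary. This guidance rests on one compound in one human fibroblast model, so pilot any other inhibitor, degrader, cell type or trigger separately.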